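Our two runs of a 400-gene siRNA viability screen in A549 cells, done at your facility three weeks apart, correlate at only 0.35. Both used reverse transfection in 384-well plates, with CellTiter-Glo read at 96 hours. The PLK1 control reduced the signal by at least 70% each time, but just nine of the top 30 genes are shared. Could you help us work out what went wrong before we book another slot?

My best bet is that transfection strength or cell growth differed between runs. PLK1 can hide this because even partial knockdown kills A549 cells, while ordinary hits need good delivery. I'd check these in order, using the raw data:

1. Delivery may have differed. Compare PLK1 plate by plate, since 70% versus 95% killing is a big gap, and see whether other essential genes weakened in one run. If so, retitrate the lipid and standardize its lot and complexing time. Non-targeting wells more than 20% below untreated cells suggest toxicity.

2. The cells may have overgrown. A549 can reach confluence by 96 hours, compressing moderate effects. Compare raw control luminescence, passage and seeding records, then seed so that controls finish below about 80% confluence.

3. Evaporation or dispensing may have added patterns. Look for edges and stripes in plate heat maps, and confirm plate order and orientation. Renormalize to plate medians, or use B-scores if genes were randomly placed. If the correlation recovers, you may not need a rerun.

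4. Most genes may do nothing, so you are largely correlating noise. This fits if the library's spread barely exceeds that of the negative controls, and the fix is more replicates.

Nine shared genes is four times the roughly two expected by chance, so there is signal. Plotting one run against the other is the quickest check: a flattened hit tail suggests delivery or growth, while offsets by plate suggest normalization.

Before rebooking, run a pilot plate on two separate days with 250, 500 and 1,000 cells per well against 0.03, 0.06 and 0.1 µL RNAiMAX. Include two moderate shared hits, and aim for over 90% PLK1 killing and a Z' near 0.5 or better.

You could then retest just the 51 genes from both lists in triplicate, repeating the whole screen only if one run clearly failed. Use independent siRNA sequences, because seed-driven toxicity can reproduce perfectly.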